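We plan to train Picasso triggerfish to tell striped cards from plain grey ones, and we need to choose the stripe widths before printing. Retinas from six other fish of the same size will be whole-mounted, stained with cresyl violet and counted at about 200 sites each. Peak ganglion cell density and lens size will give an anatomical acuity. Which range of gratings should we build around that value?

The natural first move is to centre the gratings on the acuity from the highest count. That count could be too low. In this species, vitreous can cling along the central meridian, over the visual streak, and mounts with remnants can stain too weakly to count, probably because the remnants shield the cells. Acuity follows the square root of peak density, so missing half the cells there lowers it by about 30% and makes our gratings too coarse.

Before counting, we will record remnants and compare staining at the meridian and expected peak with the periphery. Normal peripheral counts cannot vouch for the streak.

If staining is even, we will count, then resample the peak at half the grid size. If areas are faint, we will score them as missing and first try a spare retina with the vitreous more thoroughly removed. If a well-stained streak looks patchy, we will check sampling and the identification of crowded cells before accepting it.

We will print the cards only once evenly stained retinas have supplied the peak.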